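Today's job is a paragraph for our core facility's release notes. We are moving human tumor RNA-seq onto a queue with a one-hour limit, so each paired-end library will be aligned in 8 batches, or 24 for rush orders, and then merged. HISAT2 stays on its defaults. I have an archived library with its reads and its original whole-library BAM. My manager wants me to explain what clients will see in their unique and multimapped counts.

A read is reported as unique when the aligner finds just one placement, and what HISAT2 finds depends on the junctions it has picked up from earlier reads. I might have guessed that those junctions settle ties, leaving small batches more ambiguous. Apparently they more often create alternatives. Small batches overlook some, so multimapped counts fall and unique counts climb by nearly the same number.

My draft will warn of a percent or two more unique reads, something like 10% fewer secondary alignments and a practically unchanged alignment rate. It will make no claim of improved accuracy.

Support for those sizes is thin, and the explanation is unproven, so I will check before publishing. Using the archived BAM's software version and index, I will rerun its reads in 8 and 24 batches. For both unique reads and secondary alignments, I need 100 × (merged − unsplit) / unsplit. I will also compare mismatch rates and look up unique reads by name and mate to see how many moved.

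Clients should keep one batch count throughout a project, including rush samples.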